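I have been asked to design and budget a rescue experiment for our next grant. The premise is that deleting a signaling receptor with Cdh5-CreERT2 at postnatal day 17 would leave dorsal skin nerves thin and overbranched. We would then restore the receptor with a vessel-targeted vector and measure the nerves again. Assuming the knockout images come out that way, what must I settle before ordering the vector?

I must settle which cells need the receptor back. Our driver recombines in perineurial sheaths as well as vessels in this skin. If the defect starts in the sheath, even perfect delivery to endothelium would miss its source. For now, the grant should say that the receptor is required in Cdh5-expressing cells.

First, I'll sort reporter-positive cells from knockouts and from reporter mice with the receptor intact. Around a seventh will be perineurial on average, so a pooled deletion assay would mostly tell me about endothelium. I need to examine the cells that lack Pecam1 and express Krt19, Slc2a1, Itgb4 and Perp separately.

Second, I'll ask whether those cells normally express the receptor and lose it in the knockout. Any labeled Schwann or mural cells get the same test. If none both express and lose it, the vascular premise holds and I can skip the extra breeding.

Third, if any do, I'll repeat the knockout with an endothelial driver that I have verified spares them. This is the essential budget item, because it tests the very assumption on which the vector is chosen.

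Fourth, I'll test the sheath in parallel using Krt19-CreERT, which leaves skin vessels alone. That means 200 µg/g tamoxifen on day 17, followed by counts of branches per labeled nerve on days 32 and 49 against controls at the same hair-cycle stage. Follicles also recombine with this line, so I'll record their shape and cycling. Its labeling is sparse, and normal nerves in these mice would not be grounds for choosing vessels.

I'll order the vessel-targeted vector if the sorted cells clear the other populations or the selective endothelial knockout reproduces the defect. If only the Krt19 knockout reproduces it, with normal follicles, I'll redesign the rescue around perineurium. If both knockouts do, I'll budget for both targets, and if neither does, I'll hold the order.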